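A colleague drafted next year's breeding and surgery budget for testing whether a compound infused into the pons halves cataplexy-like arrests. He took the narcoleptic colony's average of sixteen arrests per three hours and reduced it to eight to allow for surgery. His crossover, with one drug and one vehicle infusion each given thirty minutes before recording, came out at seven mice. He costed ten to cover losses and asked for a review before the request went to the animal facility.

This budget could buy about a ninth of the usable animals needed, and the likely null result might get a useful compound dropped. The weak point is the eight control arrests. Mice with pontine cannulas that have just received vehicle may keep only around 5% of their arrests. I recommend rebuilding the request as follows.

First, cost the project at 0.8 arrests per vehicle session, with alternatives at 0.32 and 1.6, corresponding to 2% and 10% of baseline. Many recordings will contain nothing to score.

Second, redo the animal numbers using n = 7.85 × [1/m + 1/(Rm)] / (ln R)². This gives 80% power at two-sided 5%, with m the summed vehicle count per animal and R the rate ratio, here 0.5. The central requirement becomes 62 mice, and the alternatives are 154 and 31, all before surgical losses.

Third, fund a pilot before breeding that many. The 5% figure is provisional and its cause unresolved. Recording the same animals before surgery, after healing, and after vehicle will show how much is lost and at which stage.

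Fourth, include money for trying to lift the control rate. Extended recovery, habituation, remote infusion and palatable food are all unvalidated, but reaching four arrests per session would bring the requirement down to thirteen mice.

Fifth, release the main order only after a negative binomial simulation using the pilot counts, since extra variability will add animals. Allow cage time for both treatments in random order, four or five days apart.

Finally, budget scoring time for preoperative recordings, wheel running and inactivity, so that general behavioral changes can be recognized. Treat duration as a separate outcome and promise little about it. Its mean has a relative standard error near 1/√N for N arrests, or about 35% for the eight vehicle arrests his entire cohort might supply.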